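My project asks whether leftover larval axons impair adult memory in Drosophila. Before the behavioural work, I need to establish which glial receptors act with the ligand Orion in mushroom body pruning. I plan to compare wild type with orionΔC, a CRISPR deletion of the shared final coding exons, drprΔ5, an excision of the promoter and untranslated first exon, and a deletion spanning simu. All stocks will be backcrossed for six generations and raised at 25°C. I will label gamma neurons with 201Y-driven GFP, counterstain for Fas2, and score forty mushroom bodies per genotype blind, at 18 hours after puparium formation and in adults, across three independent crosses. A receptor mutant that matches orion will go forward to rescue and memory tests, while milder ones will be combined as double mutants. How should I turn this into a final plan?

My decision rule depends on each mutant showing what happens when its gene is absent, because a mild phenotype will be read as redundancy. The orionΔC deletion removes coding sequence shared by the isoforms, so it should be a sound benchmark. The simu deletion could affect neighbouring genes, but rescue would expose that if it scored strongly. Backcrossing and independent crosses deal reasonably with background.

The labels seem adequate too. In adults, 201Y also marks some alpha/beta core neurons, which could be mistaken for retained larval axons, but Fas2 identifies those bundles. The driver insertion is common to every genotype, and scoring at both ages separates delayed pruning from lasting failure.

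I am less comfortable with drprΔ5. It removes a promoter and an untranslated exon while leaving the protein-coding sequence in place. A downstream start site, or sequence left at the excision junction, could still drive some Draper, perhaps only in certain glia or during metamorphosis. I do not know that this happens, but the lesion does not exclude it. If it does, drpr could look milder than orion even if Draper were the essential receptor. I would then build double mutants in search of a partner that may not exist, and any enhancement by simu could simply reflect a sensitised background. Larger samples and blind scoring would only measure that misleading difference more precisely. A negative antibody stain would not fully settle it either, since a little receptor might be enough.

I will keep the design and add one genotype, a sequence-verified CRISPR deletion of the drpr coding region shared by all isoforms, backcrossed and scored alongside the others. If it matches orion while drprΔ5 is milder, I will treat drprΔ5 as a partial loss of function and take the new allele into glial rescue and memory tests. Only if the coding deletion is also milder will I combine it with simu.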